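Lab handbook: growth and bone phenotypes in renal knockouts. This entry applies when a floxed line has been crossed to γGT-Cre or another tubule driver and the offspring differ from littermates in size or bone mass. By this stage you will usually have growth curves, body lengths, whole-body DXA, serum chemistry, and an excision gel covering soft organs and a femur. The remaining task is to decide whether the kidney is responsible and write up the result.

Give priority to steps 1, 3 and 4, which determine whether your whole-body numbers can be interpreted.

1. **Give the spine its own PCR.** Collect lumbosacral spine, kidney cortex, long bone, intestine and endocrine organs separately. Where practical, split vertebrae from cord and add tail vertebrae. γGT-Cre can recombine in spine while femur is negative, since these structures have different embryonic origins and even fleeting Cre activity deletes permanently.

2. **Sample several mice, including deformed ones.** One animal may not represent the cross. Screen for germline deletion in ear or muscle, because tail can carry regional excision.

3. **Score tails from birth and radiograph spines regardless of appearance.** Wedging and fusion can be invisible externally, yet shorten the body and raise or lower projected density. Record frequencies by genotype. Congenital focal defects suggest a developmental cause, especially if they resemble the gene's known neural or skeletal phenotypes.

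4. **Keep limb, spinal and whole-body results apart.** A positive spine makes body length and total density potentially confounded. Changes in excision-negative bones, with supporting mineral and hormone data, are stronger evidence of a systemic effect. Local and renal effects can coexist.

5. **Map any spinal signal with a reporter in embryos and adults.** Bulk PCR cannot identify cells. Check whether the labelled cells express your gene, as excision may not matter if they never do.

6. **Confirm with an independent or adult-induced driver for the same segment.** A defect that vanishes despite similar renal dysfunction is likely to be extrarenal or developmental. For null/flox crosses, include Cre-negative null/flox mice to control for heterozygosity throughout the body.

If no spine was saved, name the tissues you tested and write that axial deletion has not been excluded. The evidence behind this precaution involves a single floxed gene, and causation was inferred, so let your own gels and radiographs decide whether your line is affected.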